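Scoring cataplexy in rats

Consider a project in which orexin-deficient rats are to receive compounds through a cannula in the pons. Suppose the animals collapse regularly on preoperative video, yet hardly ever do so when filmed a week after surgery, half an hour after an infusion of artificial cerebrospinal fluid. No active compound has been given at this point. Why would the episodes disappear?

First record the implanted rats on evenings without infusion, alternating with vehicle evenings, to find which part of the procedure the loss follows. Use four to six previously reliable animals, ideally twice per condition, and measure activity, since moving less might contribute.

A similar loss is known in narcoleptic mice lacking both orexin receptors, where a pontine cannula plus recent vehicle infusion can remove nearly all arrests. Arrests remain frequent after intraperitoneal saline. Nobody has established the reason. Stress and local disturbance of the circuits that initiate atonia are both possibilities, and rats need not share either the cause or the size of the effect.

If episodes vanish only on infusion evenings, try habituating the rats, infusing remotely or waiting longer before filming. If they are missing on both kinds of evening, try longer recovery, a finer cannula or a different approach angle. None is a proven cure, so count again after any change.

Set the sample size from the final vehicle rate. If that remains near zero, reserve the cannulas for testing increases or their blockade, and study suppression by another route.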